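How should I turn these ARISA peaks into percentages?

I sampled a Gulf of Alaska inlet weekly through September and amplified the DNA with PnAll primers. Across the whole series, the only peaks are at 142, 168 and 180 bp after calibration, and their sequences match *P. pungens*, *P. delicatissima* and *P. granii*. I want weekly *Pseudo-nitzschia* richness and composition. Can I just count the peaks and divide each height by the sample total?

Yes, you can. That calculation goes wrong in northern waters when PnAll picks up *Fragilariopsis oceanica* at 190 bp, or yields unidentified products that might come from other genera. Those would add false species and enlarge the denominator. Your series contains just three sizes, all sequenced as *Pseudo-nitzschia*, so your total signal already is your target signal.

For each week, count the peaks present and calculate 100 × peak height ÷ summed heights. Label the percentages as shares of amplified ITS1 copies, since they need not equal shares of cells.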